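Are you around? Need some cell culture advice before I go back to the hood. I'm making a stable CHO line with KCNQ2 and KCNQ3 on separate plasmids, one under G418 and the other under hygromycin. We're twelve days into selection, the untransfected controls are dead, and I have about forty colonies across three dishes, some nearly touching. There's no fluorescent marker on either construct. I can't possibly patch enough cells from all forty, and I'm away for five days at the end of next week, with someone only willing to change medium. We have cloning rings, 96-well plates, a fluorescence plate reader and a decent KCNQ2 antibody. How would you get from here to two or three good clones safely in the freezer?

Pick about 24 well-separated colonies today, before they merge, then screen by antibody and patch only the best few.

- Ring-clone into 24-well plates, taking a range of sizes, because the fastest growers can be poor expressers. Pool the leftovers, expand and freeze them as insurance. Keep both antibiotics on.
- When wells approach confluence, split into a maintenance plate and a screening plate. Stain for KCNQ2 alongside parental CHO, looking for uniform expression. Use a western if that suits your antibody better.
- Before leaving, freeze two vials per positive clone in 90% serum with 10% DMSO, cooling slowly to minus 80 before moving to liquid nitrogen. One nearly confluent 6-well well is enough. If screening runs late, freeze everything unscreened.
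- Seed the cultures staying behind at about 1:20 and 1:50, and ask for one selective medium change around day three.
- Once back, patch three to five cells from each of the best six. The antibody won't confirm KCNQ3, so look for large XE991-sensitive currents with only modest block by 1 mM TEA, which blocks most KCNQ2 homomer current.

If your reader has injectors and fast kinetic reads, thallium flux with retigabine and XE991 is a good alternative screen, but don't delay freezing to develop it.

Bank about ten mycoplasma-tested vials of each winner, and subclone any patchy ones at 0.5 cells per well in your 96-well plates.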